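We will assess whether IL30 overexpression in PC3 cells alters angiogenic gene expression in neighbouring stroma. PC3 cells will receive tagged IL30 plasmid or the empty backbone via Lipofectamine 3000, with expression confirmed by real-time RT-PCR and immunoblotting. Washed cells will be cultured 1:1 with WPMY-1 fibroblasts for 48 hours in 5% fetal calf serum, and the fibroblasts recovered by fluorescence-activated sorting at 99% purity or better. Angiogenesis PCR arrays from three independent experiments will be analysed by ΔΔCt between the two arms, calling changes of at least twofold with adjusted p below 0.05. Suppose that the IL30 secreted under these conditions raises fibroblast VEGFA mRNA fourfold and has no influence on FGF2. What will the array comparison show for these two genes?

Lipofection and plasmid DNA can provoke stress and innate immune signalling in PC3 cells, which could change what they secrete onto the fibroblasts. To be mistaken for an IL30 effect, however, that response would have to differ substantially between the arms. Both receive the same reagent, backbone, washing and co-culture, so the shared response is subtracted in the ΔΔCt calculation. Washing also limits carryover of transfection complexes to the fibroblasts. There is no reason to expect this background to create or conceal a fourfold difference.

The array should therefore show VEGFA about fourfold higher in fibroblasts from the IL30 arm, corresponding to a ΔΔCt near −2. This is a full cycle beyond the twofold threshold, and VEGFA will be called upregulated provided the three experiments agree closely enough to meet the adjusted p cutoff. FGF2 should show a fold change near 1, with a ΔΔCt near zero, and will not be called. We will read this as IL30 overexpression in PC3 cells raising VEGFA mRNA in neighbouring fibroblasts, with no detectable change in FGF2.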